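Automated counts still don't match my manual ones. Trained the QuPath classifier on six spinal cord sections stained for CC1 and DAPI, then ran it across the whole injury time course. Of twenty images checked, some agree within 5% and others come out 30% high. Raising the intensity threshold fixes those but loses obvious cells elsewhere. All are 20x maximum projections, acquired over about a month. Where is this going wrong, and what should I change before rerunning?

Most likely, staining or imaging brightness varied over the month, and six training sections didn't cover that range. That would explain why no single threshold works. Injury-related background and split or overlapping cells are the next suspects.

1. Sort your twenty images by staining batch, imaging date and time after injury, then inspect the extra detections. Errors that follow batch or date suggest drift, while those near lesions suggest debris or other cell types. Grey matter neurons can become CC1-positive a day after contusion, so if the extras are large cells there, check with NeuN and require Sox10 alongside CC1, or count only white matter.
2. Check the DAPI outlines. If nuclei are split, increase sigma and minimum area slightly, since the classifier can't repair segmentation.
3. Compare a bad projection with its stack. If nuclei borrow CC1 from cells above or below, use single planes or thin substacks of equal depth.
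4. For drift, subtract local background and normalise each batch to comparable uninjured tissue. Reimage anything saturated.
5. Retrain on regions from every batch and time point, marking debris, haze and neurons as negatives.
6. Validate on fresh images counted blind, aiming for agreement within about 10% and no trend with injury time.

Compare individual cells as well as totals, because misses and false positives can cancel out. If lesion regions still fail, count systematically sampled fields by hand in all groups rather than tuning thresholds image by image.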